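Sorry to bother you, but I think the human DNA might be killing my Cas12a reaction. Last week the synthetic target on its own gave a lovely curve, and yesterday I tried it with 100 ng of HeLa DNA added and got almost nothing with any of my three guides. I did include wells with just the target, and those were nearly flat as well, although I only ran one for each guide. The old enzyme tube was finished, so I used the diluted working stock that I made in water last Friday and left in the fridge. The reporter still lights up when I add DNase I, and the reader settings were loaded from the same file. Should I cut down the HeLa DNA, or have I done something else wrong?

The likeliest culprit is the diluted enzyme, so leave the HeLa DNA as it is for now. Your target-only wells failed too, and three guides failing together is convincing even with one well each. Cas12a readily loses activity when stored dilute in water, an easy thing to get caught by.

Get a fresh tube or borrow some, and compare it with the fridge stock using one guide and target alone, in duplicate. Add fresh enzyme with 100 ng HeLa DNA alongside. If fresh enzyme also fails, remake the target dilution and buffer, checking the magnesium, then try fresh guide. If only the HeLa wells are slow, try 10 and 30 ng.

In future, keep the enzyme concentrated in its glycerol storage buffer at minus 20 °C, and dilute into reaction buffer just before use.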